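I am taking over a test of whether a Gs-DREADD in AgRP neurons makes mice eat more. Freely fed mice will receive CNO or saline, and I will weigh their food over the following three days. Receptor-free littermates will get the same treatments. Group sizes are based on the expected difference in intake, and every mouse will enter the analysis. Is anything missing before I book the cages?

I would have a problem if c-fos were deciding whether this receptor worked or which mice counted. In AgRP neurons, Gs activation raises phosphorylated CREB at two hours without detectably raising c-fos. But my question is about eating, and I am weighing the food directly. No activity marker judges the receptor or excludes an animal, so I need no extra stain. The receptor-free mice cover effects of CNO itself, and the numbers rest on the right outcome. I'll compare the CNO-minus-saline intake between the two groups and book the cages as planned.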